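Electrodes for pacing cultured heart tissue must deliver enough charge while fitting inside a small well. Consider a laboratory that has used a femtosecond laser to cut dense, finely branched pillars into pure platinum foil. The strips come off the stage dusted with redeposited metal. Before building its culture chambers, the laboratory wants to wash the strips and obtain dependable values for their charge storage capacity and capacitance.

The wash can change the quantity being measured. On Pt-10Ir textured near 10 J/cm², a single minute of sonication in ethanol can remove 5–10 µm pieces of the texture, reducing both values although the surface still appears whole. A CO₂-snow jet leaves a comparably stable surface, removes smaller pieces (up to 2–4 µm) and usually costs less performance. Pure platinum is untested, so treat snow as the first candidate and verify it.

Secure a strip and photograph marked sites by SEM at about 1,000×, 5,000× and 20,000×. Spray at roughly 30° to the stage, then return to those exact sites and measure any missing features. Pictures taken only afterward cannot reveal the loss. Adjust distance and duration to the gentlest treatment that removes the dust.

Next, cycle at least three strips per condition, including unwashed controls, 45 times in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl. Among surfaces that change much less than the controls, compare ∫|I|dt per cycle and Randles-fit capacitance, both per geometric area.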